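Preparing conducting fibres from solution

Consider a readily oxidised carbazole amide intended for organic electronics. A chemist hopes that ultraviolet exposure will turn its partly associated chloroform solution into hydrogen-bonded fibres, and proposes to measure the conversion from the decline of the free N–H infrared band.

That decline need not mean fibres. Triarylamine trisamides photo-oxidise in chloroform and lose far more free N–H absorbance than their radical counts suggest, each radical perhaps perturbing several neutral molecules. Whether the carbazole follows suit needs checking.

Compare infrared and UV-Vis-NIR spectra of equally aged exposed and unexposed portions at one temperature. Calculate α = 1 − A/A₀, where A/A₀ is the free N–H area relative to fully dissociated neutral material. If oxidation bands accompany the decline, the chemist should present α as an upper limit, with no radical subtraction, and require structural evidence before announcing fibres.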